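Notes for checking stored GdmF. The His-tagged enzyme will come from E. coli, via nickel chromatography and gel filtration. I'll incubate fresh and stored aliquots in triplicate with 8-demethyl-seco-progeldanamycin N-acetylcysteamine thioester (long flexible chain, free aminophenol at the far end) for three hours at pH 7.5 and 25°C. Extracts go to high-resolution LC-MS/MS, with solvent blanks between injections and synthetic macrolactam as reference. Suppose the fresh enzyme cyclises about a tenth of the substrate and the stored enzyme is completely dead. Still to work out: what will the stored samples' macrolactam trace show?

Both incubations contain the same activated thioester, so I need to ask whether it can close the ring unaided. The aminophenol nitrogen is unprotonated at pH 7.5, but it is an aromatic amine and a weak nucleophile, and an N-acetylcysteamine thioester is only moderately reactive. The two ends also have to meet across a long, flexible chain to make a large ring, so their effective concentration is low. To rival the fresh enzyme, spontaneous closure would have to convert several percent in three hours at 25°C. I expect it to be orders of magnitude slower, with hydrolysis to the open acid or aminophenol oxidation being likelier fates. Neither gives the macrolactam's mass.

Next I consider how the samples differ from the synthetic reference. They contain plenty of unreacted thioester, which could lose N-acetylcysteamine in the ion source and give an ion with exactly the macrolactam's formula. The seco acid could do likewise by losing water. High resolution would not distinguish these, and the signal would not cancel exactly because the dead sample retains more substrate. However, such ions appear at their parents' retention times, and these chemically different compounds should be separable from the ring. Matching retention time and MS/MS to the reference deals with this.

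Carryover from a fresh sample or the standard could put a peak at the right time, but the intervening solvent blanks should both reduce and reveal it.

I therefore expect the stored samples' trace to be essentially at baseline at the macrolactam's retention time, with at most a trace far below the fresh enzyme's clear peak. Most of the substrate should remain, perhaps with some seco acid, and any same-mass signal eluting with those compounds should not be counted as product.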